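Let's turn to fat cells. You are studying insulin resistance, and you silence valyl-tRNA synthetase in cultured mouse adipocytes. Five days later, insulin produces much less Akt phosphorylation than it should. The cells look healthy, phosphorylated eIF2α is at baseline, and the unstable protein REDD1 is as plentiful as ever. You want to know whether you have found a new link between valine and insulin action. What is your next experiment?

You measure protein synthesis, because those cells could have lost most of it. Neither band reports a rate: eIF2α covers one inhibitory route, and REDD1 turnover may adapt over days. How often they mislead is unknown, so check. On day five, pulse with radioactive methionine and cysteine, normalize acid-precipitable counts to cell number, subtract a cycloheximide-blocked background, and compare with non-targeting controls. If synthesis has dropped, impose the same drop for five days with cycloheximide, and separately with lactimidomycin. Should Akt respond poorly again, slow translation could be your explanation.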